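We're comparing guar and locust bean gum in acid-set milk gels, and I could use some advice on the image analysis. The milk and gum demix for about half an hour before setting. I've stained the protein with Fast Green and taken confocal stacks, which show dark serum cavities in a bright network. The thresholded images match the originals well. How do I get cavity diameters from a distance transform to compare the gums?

Start by searching the cavities for protein droplets engulfed as the mixture coarsened. The transform measures to the nearest protein, so correctly thresholded droplets still shrink your diameters. If one gum produces more of them, its gel will look misleadingly fine.

Label the protein in 3D, since real strands resemble islands in single slices. On a working copy, recode completely surrounded pieces as serum, then run the transform on both versions for each gum. I can't vouch for this in milk gels, so check against manual spans between cavity walls, and report those where droplets won't separate cleanly.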